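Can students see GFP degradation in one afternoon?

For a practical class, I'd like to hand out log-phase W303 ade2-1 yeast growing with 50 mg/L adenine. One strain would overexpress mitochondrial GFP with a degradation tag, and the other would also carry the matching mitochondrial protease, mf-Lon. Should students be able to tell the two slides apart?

**Best answer**

Both slides will glow, because in this yeast the protease produces visible reporter loss only under adenine shortage. Change the medium before class.

Let your cultures reach OD600 1.2–1.5, wash them, and resuspend at roughly OD600 3 in minimal medium with 1% glucose and 0–2 mg/L adenine. The protease strain becomes dimmer after 2–3 hours. Treat the protease-free strain and an untagged GFP control identically, since untagged GFP gains brightness. Start the shift three hours before microscopy, and have everyone use the same exposure.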